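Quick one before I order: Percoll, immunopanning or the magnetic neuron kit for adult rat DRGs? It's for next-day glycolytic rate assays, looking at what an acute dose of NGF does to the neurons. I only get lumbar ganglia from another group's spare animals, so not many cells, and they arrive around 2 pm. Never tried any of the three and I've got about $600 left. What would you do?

None yet. In next-day adult rat DRG cultures, neurons can dominate acidification and respiration despite being outnumbered, probably because they're much larger. Spin through 15% BSA to remove myelin and plate in a small drop with cytosine arabinoside, without NGF.

Check once on uncoated plastic, saving poly-D-lysine and laminin for later. Shortly after plating, wash the loosely attached neurons out of sister wells. Next day, assay these alongside mixed wells, including NGF. Confirm by NeuN/DAPI that neurons left and glia stayed, and scale to equal glial counts. If their signal is too small to explain the NGF effect, skip purification.

Otherwise, buy Percoll: layer over 12.5% and 28%, spin at 1,300 g for 10 minutes, brake low, and wash the pellet. Satellite glia will remain. Immunopanning is purer but takes practice and costs yield. I'd skip the magnetic kit, which can lose large neurons and swallow your budget.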